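Something that acts only in company looks useless when tested alone. An extract that amplifies pigmentation signals can leave pigment genes unmoved in isolated B16F10 cells, which have no skin neighbors to supply hormone. Add a trace of the hormone αMSH, too little to work by itself, and the genes respond.

Mild auxin deficiency in Arabidopsis follows a similar pattern, for unknown reasons. Roots look almost normal on horizontal plates under constant lighting. Stand the plates up and move them from three days of darkness into four of light, and the roots lose direction and their tips deteriorate.

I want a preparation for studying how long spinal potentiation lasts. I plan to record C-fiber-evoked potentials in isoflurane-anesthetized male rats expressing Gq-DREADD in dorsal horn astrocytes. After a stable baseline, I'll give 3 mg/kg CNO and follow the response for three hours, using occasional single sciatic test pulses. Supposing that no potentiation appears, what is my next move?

I would be applying one stimulus to a system stripped of its usual background, which is just where a cooperative effect gets underestimated. CNO is my extract, the still animal my monoculture or horizontal plate, and touch-fiber traffic my likely hormone. Sparse test pulses won't replace it. I might wrongly decide that astrocytes can't potentiate this pathway.

Neither reading would have told me to expect actual depression, but that is the usual result. Low-threshold input during the first minutes appears to turn weakening into strengthening. This is probably also why rats dosed asleep can wake without hypersensitivity.

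Since recording requires anesthesia, I'll supply the input electrically. In new animals, I'll pair CNO with five minutes of sciatic stimulation at 50 Hz, using 0.1 ms pulses at an intensity that recruits only Aβ fibers. I'll keep a CNO-only group and confirm that the train alone does nothing.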